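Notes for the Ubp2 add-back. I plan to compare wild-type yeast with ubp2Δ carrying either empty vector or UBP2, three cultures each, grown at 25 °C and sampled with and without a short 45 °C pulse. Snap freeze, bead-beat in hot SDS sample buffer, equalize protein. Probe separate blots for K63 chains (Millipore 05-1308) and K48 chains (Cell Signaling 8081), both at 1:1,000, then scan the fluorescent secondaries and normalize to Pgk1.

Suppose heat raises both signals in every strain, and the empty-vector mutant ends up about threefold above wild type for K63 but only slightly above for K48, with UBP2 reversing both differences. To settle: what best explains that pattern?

Let's start with what the antibodies see. Both chains are made of ubiquitin, so we could be assigning signal to the wrong linkage. But these monoclonals recognize linkage-specific features, and for K48 chains to produce a threefold K63 rise, we would need a large K48 change, which its own blot doesn't show. Slight recognition of K63 chains by the K48 antibody could contribute to the small increase, but wouldn't alter the main reading. Separate blots also remove stripping carryover and confusion between secondaries.

Next we follow the handling. Chains could be trimmed after lysis, with Ubp2 creating a difference in the tube, but snap freezing and hot SDS leave it very little time to act. SDS also recovers most heat-aggregated conjugates, and these isopeptide linkages survive the heating and reducing agent. Pgk1 is abundant and stable enough that a brief pulse should barely change it, and any normalization error would move both signals together.

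Then we have the plasmid and its selective medium, which could shift ubiquitin pools relative to wild type. However, the empty-vector and UBP2 strains share those conditions, and restoring the gene reverses both differences.

So our best explanation is that Ubp2 preferentially removes K63-linked chains, consistent with its known opposition to Rsp5. Heat increases ubiquitination in every strain, and K63 conjugates accumulate further without Ubp2. The slight K48 rise could reflect mixed chains or an indirect effect. We can compare fold changes within each antibody, though not absolute chain amounts between them.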